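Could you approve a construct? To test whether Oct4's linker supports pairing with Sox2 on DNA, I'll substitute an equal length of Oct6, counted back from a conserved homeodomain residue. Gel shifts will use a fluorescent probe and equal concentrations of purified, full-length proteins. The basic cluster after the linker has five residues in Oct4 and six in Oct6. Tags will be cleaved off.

Unequal expression is the usual objection, but matching purified proteins disposes of it. My concern is that you're cutting at the edge of another functional part. One alteration can then harm two things, inflating the importance of the one you meant to test. Deleting ATP synthase's catalytic part in Zymomonas bacteria, for example, inexplicably weakens other ATP production too, so the synthase can get undue credit.

Your count imports Oct6's first cluster arginine. If that impairs DNA binding, you could mistake fainter complexes for a linker requirement. This is unproven for gel shifts, though the residue apparently matters greatly in reprogramming.

Realign the clusters as complete blocks, with a gap inside Oct4's. Stop the Oct6 segment before its block and retain all of Oct4's, even if the length changes. Run both designs beside wild type, and assign the linker only the defect that survives removing the arginine.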